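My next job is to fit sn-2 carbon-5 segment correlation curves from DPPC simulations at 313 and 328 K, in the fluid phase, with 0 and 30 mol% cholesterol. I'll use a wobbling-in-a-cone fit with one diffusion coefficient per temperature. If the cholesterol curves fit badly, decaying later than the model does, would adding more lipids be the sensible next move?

Look first at the parameter that your samples share. Holding a rate constant makes a model's timing follow from its amplitude, and extra data cannot repair that constraint if the rate really varies.

Your fit must shrink the cone to accommodate cholesterol's ordering, and so predicts a time shorter by something like 40%. Yet the simulated host's effective time can stay almost level, as though slower diffusion cancelled the confinement. A nitroxide at that carbon is no guide either, since it can slow twofold. The molecular cause is unknown and the literature is mixed, so test this on your curves.

Refit every composition independently, using two exponentials above a free plateau. Confirm that your axis is the cross product of both C–H bonds and that each curve levels off. Take order from the plateau's square root and time from the weighted decay constants, then see whether cholesterol changes only the order.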